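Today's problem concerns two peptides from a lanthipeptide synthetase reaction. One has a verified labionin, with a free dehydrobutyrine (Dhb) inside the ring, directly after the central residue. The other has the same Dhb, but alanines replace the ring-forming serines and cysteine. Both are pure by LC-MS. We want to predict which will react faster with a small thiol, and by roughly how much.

Notice that this Dhb is held in a ring right beside labionin's quaternary carbon. Crowding suggests that it should be protected, yet labionin formation can strongly activate that position, probably by bending it toward the tetrahedral geometry of the product. Linear Dhb is a poor Michael acceptor to begin with. So predict that the ring wins, possibly by more than tenfold.

To test this, treat each peptide at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Keep things mild, because forcing the reaction could hide the difference. Measure the +78.01 Da adduct at one and five hours. Assuming similar ionization, conversion is f = adduct/(adduct + unreacted), and k = −ln(1 − f)/t should agree at both times.

Expect about a third of the cyclized peptide to react in an hour and about three quarters or more in five, while the linear one may show nothing. These expectations rest on a single scaffold, so measure your own pair before relying on them.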